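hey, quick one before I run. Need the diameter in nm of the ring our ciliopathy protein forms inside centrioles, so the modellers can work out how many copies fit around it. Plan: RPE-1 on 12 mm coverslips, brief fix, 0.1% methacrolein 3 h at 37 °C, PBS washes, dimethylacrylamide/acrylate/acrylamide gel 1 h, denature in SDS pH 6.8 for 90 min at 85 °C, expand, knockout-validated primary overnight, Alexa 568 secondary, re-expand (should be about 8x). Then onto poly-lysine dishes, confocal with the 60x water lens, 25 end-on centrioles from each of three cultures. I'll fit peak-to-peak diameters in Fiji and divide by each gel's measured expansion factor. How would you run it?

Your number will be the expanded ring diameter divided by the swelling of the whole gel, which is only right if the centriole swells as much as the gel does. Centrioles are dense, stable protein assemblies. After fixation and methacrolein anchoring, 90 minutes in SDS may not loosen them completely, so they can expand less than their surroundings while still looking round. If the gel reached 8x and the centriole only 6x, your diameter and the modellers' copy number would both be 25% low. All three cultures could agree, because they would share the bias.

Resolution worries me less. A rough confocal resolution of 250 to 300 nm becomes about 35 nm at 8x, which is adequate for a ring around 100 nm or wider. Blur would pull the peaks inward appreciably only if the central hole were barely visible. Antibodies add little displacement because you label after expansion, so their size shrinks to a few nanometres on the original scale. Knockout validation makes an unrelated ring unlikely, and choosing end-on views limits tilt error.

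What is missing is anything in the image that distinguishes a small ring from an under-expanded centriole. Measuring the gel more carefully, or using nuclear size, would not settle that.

Tubulin would provide that check, but is anything in the protocol inviting the problem? Methacrolein reacts with proteins as a fixative as well as an anchor, so three hours of it may undo the benefit of your brief fix. How quickly that matters can't be worked out on paper, especially as other anchors are routinely left on for hours. Experimental evidence on methacrolein, so far limited, shows that centrioles expand best after only minutes, while three hours leaves them about a third smaller in a well-swollen gel. Your ring would probably be badly underestimated, and it need not be held back by the same factor as the wall.

I would anchor for 7 to 10 minutes, still at 0.1% and 37 °C, and go straight into the washes. Add the tubulin channel, and divide by the gel factor once the wall's expansion, judged against its known native diameter, matches it.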